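Ethidium lights up cells when their P2X7 receptors are stimulated, apparently showing that a large membrane pore has opened. Some of those cells nevertheless exclude a bulkier dye, so ethidium alone overcounts cells with the full pore.

Counting malaria cysts in mosquito guts similarly overcounts infectious insects at high temperatures, when many infections stall before the salivary glands. The mechanisms differ, but both observations certify only part of what is claimed.

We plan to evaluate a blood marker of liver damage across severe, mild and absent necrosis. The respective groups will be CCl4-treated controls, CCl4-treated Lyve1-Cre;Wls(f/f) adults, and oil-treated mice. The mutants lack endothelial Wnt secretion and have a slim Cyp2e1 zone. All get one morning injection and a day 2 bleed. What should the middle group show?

Its label rests on partial evidence too, which overpromises whenever a further requirement goes unmet. Staining for Cyp2e1, the enzyme that activates CCl4, is our ethidium or gut cyst, and cell death is the claim. If the cells live, a sound blood marker could be rejected for missing mild injury.

Expect these mutants to resemble vehicle-treated mutants, with no detectable injury. Slight injury remains possible, and other zonation mutants can show reduced or unchanged injury. Pilot each genotype beside identically dosed controls, measuring necrosis and day 2 ALT/AST, with an earlier bleed for transient damage. Assign severity from those measurements.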